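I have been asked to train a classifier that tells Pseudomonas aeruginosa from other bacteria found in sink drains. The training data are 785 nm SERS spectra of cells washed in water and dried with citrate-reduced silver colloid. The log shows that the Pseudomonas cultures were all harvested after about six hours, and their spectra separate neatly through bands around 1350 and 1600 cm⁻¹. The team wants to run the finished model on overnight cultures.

Before fitting anything, I need to know what drives that separation. It could be pyocyanin despite the washing, because drying appears to release whatever cells held at harvest. The pigment can dominate in late exponential phase yet be negligible in cells from a blue-green overnight flask. My model could pass cross-validation and then miss overnight Pseudomonas.

I will compare whole spectra with pyocyanin and nucleobase standards on our colloid. Blank colloid, sterile medium and filtered final wash will test for background and carry-over, and supernatant from an undried cell and colloid mixture will test whether drying is needed.

Then I will request cultures started at OD 0.15, harvested at 3, 6 and 24 hours, adjusted to OD 0.3 and checked by plating. I need triplicates on three days for each isolate, since some may give only nucleobase bands and the timing rests on one laboratory's work.

Training and routine use must share one reproducible harvest time. If the team needs overnight cultures, I will train on those and validate on held-out isolates and days.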